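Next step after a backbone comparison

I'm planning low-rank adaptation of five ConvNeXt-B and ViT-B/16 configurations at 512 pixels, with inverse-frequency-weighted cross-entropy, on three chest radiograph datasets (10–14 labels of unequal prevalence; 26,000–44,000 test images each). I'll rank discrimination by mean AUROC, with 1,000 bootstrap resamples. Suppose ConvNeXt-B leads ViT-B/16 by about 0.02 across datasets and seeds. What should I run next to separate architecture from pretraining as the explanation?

It helps to follow what each backbone goes through before it is scored. It arrives with features shaped by a particular dataset and objective, meets radiographs at an unfamiliar size, and can adjust only where you attach adapters. Most of its weights remain frozen, so pretraining is still very much present at measurement and could readily account for 0.02.

The first risk is that the two backbones get unequal freedom to adapt. Adapters on ViT attention projections and on ConvNeXt pointwise layers do different jobs, even at equal rank. The ViT also goes from 196 patches to 1,024 if it was pretrained at 224, while ConvNeXt simply slides the same filters over a larger image. Sensible positional handling and adapters in both the attention and MLP layers should limit the penalty, but a hundredth or two is plausible enough to justify one full fine-tuning control.

A second possibility is that weighting lets a few rare, noisy labels drive the mean. On 10 to 14 labels, a single label would need a gap of 0.20 to 0.28 to explain your result. With test sets this large, the same loss for both models and agreement across datasets and seeds, that is unlikely.

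Next, I would cross architecture with pretraining. Run both backbones from supervised ImageNet checkpoints with closely matched recipes, and both from a shared self-supervised source, reusing any configurations that already qualify. Check whether either checkpoint was distilled, since it then inherits from its teacher too. Keep the splits, resolution and tuning budget fixed, use similar adapter parameter counts, and bootstrap the paired differences. If ConvNeXt keeps its lead under both regimes, architecture is the better explanation. If the gap vanishes or follows the pretraining source, pretraining is, and a lead under only one regime indicates an interaction. Fully fine-tuning one matched pair will then show whether the advantage is specific to low-rank adaptation.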